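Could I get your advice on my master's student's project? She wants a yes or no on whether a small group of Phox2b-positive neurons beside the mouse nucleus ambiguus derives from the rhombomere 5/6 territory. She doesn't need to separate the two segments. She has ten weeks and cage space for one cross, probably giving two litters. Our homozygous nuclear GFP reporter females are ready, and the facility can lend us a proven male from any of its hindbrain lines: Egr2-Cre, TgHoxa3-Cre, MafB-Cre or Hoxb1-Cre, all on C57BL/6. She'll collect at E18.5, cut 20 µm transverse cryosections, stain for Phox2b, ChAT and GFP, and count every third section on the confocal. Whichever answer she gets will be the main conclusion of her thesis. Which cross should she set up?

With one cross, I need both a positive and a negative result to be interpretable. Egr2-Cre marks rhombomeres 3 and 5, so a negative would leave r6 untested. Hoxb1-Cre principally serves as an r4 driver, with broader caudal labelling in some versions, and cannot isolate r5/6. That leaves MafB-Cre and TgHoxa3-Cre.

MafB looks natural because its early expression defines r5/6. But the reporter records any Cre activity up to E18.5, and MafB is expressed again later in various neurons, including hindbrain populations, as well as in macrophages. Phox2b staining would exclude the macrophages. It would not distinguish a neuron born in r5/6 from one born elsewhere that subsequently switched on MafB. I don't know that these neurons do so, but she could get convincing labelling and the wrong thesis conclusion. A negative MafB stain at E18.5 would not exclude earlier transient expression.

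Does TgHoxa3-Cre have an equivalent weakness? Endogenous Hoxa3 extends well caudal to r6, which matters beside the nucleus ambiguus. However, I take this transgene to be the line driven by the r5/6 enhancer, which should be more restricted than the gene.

Could she tell if it were too restricted? Her ChAT channel offers the r5-derived abducens neurons as a positive control, but they say nothing about r6. If the transgene missed part of that segment, she could see a perfect control beside unlabelled cells and confidently write the wrong conclusion. Nothing in her planned stains would readily expose it.

I cannot infer either driver's real boundary from its description. That has to be measured, and the little experimental evidence available indicates that TgHoxa3-Cre leaves caudal r6 unrecombined, while MafB-Cre covers r5 and all of r6. The exact edge is less certain and may vary with the reporter. So I am weighing a known blind spot within the territory she is asking about against a possible late activation in her particular neurons.

I would set up the MafB-Cre male with the reporter females and collect at E18.5 as planned. She should check in her serial sections that dense neuronal GFP continues well caudal to the abducens level before accepting a no. For a yes, I would have her stain spare sections for MafB, since expression in these neurons would undermine the assignment. Even with a negative stain, her thesis should describe labelling as supporting an r5/6 origin, with transient later expression not excluded.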